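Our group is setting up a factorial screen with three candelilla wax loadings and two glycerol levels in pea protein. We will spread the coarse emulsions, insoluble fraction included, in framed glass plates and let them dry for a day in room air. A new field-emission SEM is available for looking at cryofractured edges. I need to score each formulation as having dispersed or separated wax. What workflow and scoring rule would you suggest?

Base the score on stained optical sections, with the SEM in support. Coarse, slowly dried pea protein films with candelilla wax can show one compact, globule-bearing matrix on a fracture surface and still show three layers by differential interference contrast (DIC). A sharper instrument does not make the absence of a boundary proof of dispersion, and scoring that way could pass layered formulations throughout your design.

1. Dye the wax with Sudan Red III, then prepare all six emulsions. Add a wax-free control at each glycerol level, so that every film has a matching reference.
2. Dry them together and label the upper faces before lifting them from the glass. You need the orientation because the two edges may differ. Wax probably accumulates to some degree at the top, whereas a lower band could be either wax-rich material or settled protein with some wax in it.
3. Section everything by one procedure and inspect it by DIC at 200×. Keep the dye, preparation and optics fixed across the screen, and note each band's position.
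4. Revisit sections of uniform thickness in bright field. Bands with a stronger red than the center suggest lipid enrichment. Those without extra red point to protein sediment or an effect of the edge, all the more if the reference shows them.
5. Put both faces of each film in the SEM. Survey several fields at 1000× on the air side for porous patches, and at 2500× on the glass side for irregular particles. Compare them with the references, using texture only to corroborate the color.

Your fracture images remain good evidence for compactness, embedded globules and any layer they clearly resolve. Where they show none, enter "no separate layers were resolved."

For the final score, enter "probable enrichment" and name the face whenever a band is redder. Enter "dispersed" when the stain is uniform from top to bottom and neither face appears coated relative to its reference.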